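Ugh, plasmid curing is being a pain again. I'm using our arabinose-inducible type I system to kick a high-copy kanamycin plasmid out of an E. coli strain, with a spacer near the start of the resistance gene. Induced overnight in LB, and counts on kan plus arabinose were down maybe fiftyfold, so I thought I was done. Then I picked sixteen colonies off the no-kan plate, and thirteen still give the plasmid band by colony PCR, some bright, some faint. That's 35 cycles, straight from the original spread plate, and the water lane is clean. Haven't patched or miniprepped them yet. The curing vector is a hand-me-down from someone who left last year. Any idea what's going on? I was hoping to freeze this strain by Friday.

My best bet is mixed colonies or plate carryover. A high-copy plasmid can be partly cleared, and 35 cycles will also detect DNA from dead cells spread on the plate. Your fiftyfold drop may overstate curing too, since arabinose on the kan plate keeps killing cells that still carried plasmid when plated.

Today, patch all sixteen onto kan without arabinose and onto plain LB. Also restreak the three negatives and a few faint ones. Tomorrow, test fresh singles with 25 cycles, including the parent and a chromosomal control. Kan-sensitive clones that lose the band are cured, while growth on kan means plasmid remains. Use backbone primers, because a deletion at the target could leave a kan-sensitive plasmid.

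As insurance, start another induction now at 1:1000 with 0.2% arabinose, no glucose or kan, and selection for the curing vector. If resistance survives that, suspect escapers and sequence the target and the inherited vector.

You only need one clean clone, so Friday looks realistic. If the curing vector must go too, check its map for a temperature-sensitive origin or sacB, and freeze an interim stock first.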